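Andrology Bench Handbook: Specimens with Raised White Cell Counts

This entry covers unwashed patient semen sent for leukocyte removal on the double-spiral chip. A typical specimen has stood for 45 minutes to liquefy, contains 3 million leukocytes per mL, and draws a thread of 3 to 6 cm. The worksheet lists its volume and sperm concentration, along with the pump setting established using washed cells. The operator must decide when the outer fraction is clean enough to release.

Sperm reach the outer outlet whether or not separation is working. In viscous specimens, most leukocyte-sized particles may initially go with them despite dilution, possibly displaced by residual gel.

1. Flag threads longer than 2 cm, because intermediate viscosity also interferes.
2. Dilute 50-fold, ensuring that one sixteenth of the total exceeds the dead volume, since every pass halves the liquid.
3. Add fluorescent 10-µm and 6-µm beads to a test aliquot only, so that the leukocyte and sperm paths become visible.
4. Run four passes at the listed setting, reloading the outer fraction and discarding the inner. The opening one or two mostly condition the fluid, so stopping there leaves the specimen contaminated.
5. Count and image after each pass, because retention changes as large beads move back inward. Multiply the individual retained fractions for overall carryover.
6. Dilute further or prewash if the beads stay outward, since conditioning has then failed.
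7. Release only when a leukocyte stain meets the target, because this procedure rests on limited, bead-based evidence. Assess motility separately, as the chip does not select for it.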